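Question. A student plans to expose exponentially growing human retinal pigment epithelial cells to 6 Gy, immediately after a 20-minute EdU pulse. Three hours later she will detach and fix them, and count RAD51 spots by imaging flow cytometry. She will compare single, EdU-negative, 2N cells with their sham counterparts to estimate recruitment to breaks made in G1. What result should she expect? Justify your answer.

Model answer. Membership of the scored class is decided three hours after the stimulus. If one class feeds another during a delay, the receiving class inherits the donor's properties, and all the more if each entrant counts twice.

Here G2 and mitotic cells feed G1. Any that divide after irradiation give two damaged 2N daughters, unlabelled because the pulse came after their S phase. She may therefore see an excess over sham even if breaks made in G1 recruit no RAD51. This probably occurs in fibroblasts as early as 2 hours after 10 Gy. Whether it does in her epithelial cells, and how much, has to be checked.

Before attributing spots to G1, she needs parallel cultures in which mitosis cannot finish. She should titrate nocodazole to the lowest concentration that accumulates sham mitoses without anaphases or telophases, then apply it or vehicle to sham and irradiated cells from 1 hour before exposure until fixation. EdU should stay in to exclude early S, and S/G2 cells must still form foci in the drug. Inherited signal should then disappear from the sham-subtracted 2N count, whereas recruitment within G1 should persist.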